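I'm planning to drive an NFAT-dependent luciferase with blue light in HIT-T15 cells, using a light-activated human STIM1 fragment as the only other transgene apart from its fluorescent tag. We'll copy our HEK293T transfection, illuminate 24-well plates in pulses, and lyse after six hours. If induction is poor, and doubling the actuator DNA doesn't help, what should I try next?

Adding DNA assumes that your protein is the limiting part, yet it has to act through one that you aren't supplying. Once the host's contribution is limiting, further doses can't be counted on to help.

Your fragment reaches NFAT through native Orai channels. Doubling it could weaken the calcium signal, while a lysate would hide any dim cells that work.

Although dependable in HEK293T, this actuator tends to produce less calcium entry in HIT-T15 as its expression increases, probably because it outstrips the channel. Supplying matching Orai makes responses largely insensitive to dose.

Try less DNA, alongside a construct with human Orai1 on the actuator's transcript. Don't substitute fly Orai, because mixed-species pairs fail. Image single-cell calcium across all brightness levels to confirm that the added channel rescues bright cells. Then check for nuclear NFAT in cells fixed in darkness, and return to luciferase with a dose that responds without leaking.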